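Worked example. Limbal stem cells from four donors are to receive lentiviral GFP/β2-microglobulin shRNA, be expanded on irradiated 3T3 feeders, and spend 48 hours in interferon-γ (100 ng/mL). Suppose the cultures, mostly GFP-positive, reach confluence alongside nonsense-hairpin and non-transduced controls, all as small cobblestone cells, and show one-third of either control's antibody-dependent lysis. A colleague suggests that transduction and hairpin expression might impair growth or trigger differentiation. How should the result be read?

If this result proved misleading, the likeliest hidden step would be a change in cell state that made the engineered cells harder to lyse for reasons unrelated to HLA. Your colleague's mechanism is possible, since vector load and hairpin expression can stress cells, and differentiated epithelium could differ in its susceptibility to killing.

To explain a two-thirds fall in lysis, however, that change would have to affect much of the culture. Limbal cells that differentiate or senesce enlarge, flatten and slow down, whereas yours remain small cobblestones and reach confluence alongside both controls. They are mostly GFP-positive, so non-transduced cells have not concealed a defect by taking over. The nonsense-hairpin cells also carry a vector and express a hairpin, yet lyse like non-transduced cells. Toxicity peculiar to the β2-microglobulin hairpin would escape that control, but the knockdown cultures' own growth and appearance argue against it.

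What these observations could miss is a subtle loss of long-term self-renewal, because shorter-lived progenitors also form cobblestones. Nothing here suggests such a loss, and a change in the small stem cell fraction could hardly explain so much protection across the culture.

I would read the result as substantial, partial protection from antibody-dependent lysis after interferon-γ, most plausibly because β2-microglobulin knockdown lowers surface HLA class I. There is no sign of impaired growth or induced differentiation over this expansion, and the comparison with the controls stands.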